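How would I notice something my software never considers? After a brief, hot digestion, bacterial proteins can remain as long peptides with several uncut sites. A search permitting only two such sites never scores them, and its output gives no hint of what was excluded.

Proton currents in very small cells face a comparable barrier. Leak distorts the voltage at which they change direction, so the standard acceptance test would probably throw out many real ones. Both rules were drawn around well-behaved specimens.

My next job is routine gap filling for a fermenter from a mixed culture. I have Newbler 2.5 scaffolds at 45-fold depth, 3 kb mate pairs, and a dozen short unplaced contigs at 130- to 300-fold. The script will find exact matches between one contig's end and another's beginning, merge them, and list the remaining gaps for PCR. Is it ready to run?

Exact matching is another absolute gate, and true cases with one shared irregularity will all be stopped at it. My counterparts to long peptides and tiny currents are those deep contigs. They are evidently collapsed repeats, whose tips can belong to only one of their locations. The PCR list would swell with gaps I could already close.

So the script needs changing. I'll search each flank's last 1,000 bases and admit correctly oriented hits into the gap above 95% identity and below E = 1e-10, even where the repeat's tip disagrees. Loosening alone would paste in misplaced DNA, so I'll inspect and clip those tips, keep the unique flanks, and only then build a consensus containing each overlap once.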